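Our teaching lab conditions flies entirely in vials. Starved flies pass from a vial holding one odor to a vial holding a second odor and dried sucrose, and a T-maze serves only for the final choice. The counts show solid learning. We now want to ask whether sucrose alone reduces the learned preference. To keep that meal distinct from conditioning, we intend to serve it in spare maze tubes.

Serve the sucrose in housing-type agar vials with no added odor, even though training also took place in vials. The reason follows from what the counts measure.

If R flies choose the rewarded odor and U choose the other, the index is (R − U)/(R + U). Innate odor bias raises this index when one odor is rewarded and lowers it when the other is. Averaging two reciprocal sets therefore estimates learned approach and gives one replicate.

Call the handled control's score M. If sugar removes a fraction f of that approach, exposed flies score M(1 − f), and the difference between groups is Mf. Detecting anything requires both controls that remember and a setting where f exceeds zero.

Maze tubes are a setting where f can be near zero, and adding a novel odor to a vial also protects the memory. More replicates cannot rescue either design. In unscented housing vials, f is positive for both maze-trained and vial-trained flies. Making the meal's setting differ from training is therefore unnecessary, and risks losing the effect.

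This leads to the following procedure.

1. House flies before and after training in 25 ml vials with 3 ml of 1% agar and filter paper, at about 23°C and 60% humidity.
2. Line matching vials with dried sucrose paper or plain paper.
3. Three hours after training, tip the groups in for five minutes, working in parallel and alternating their order between runs.
4. Return them to sugar-free agar, and test 6 or 27 hours after training.
5. Estimate Mf from at least ten replicates per condition.
6. Because fullness could also lower approach, add groups given five minutes of ordinary food, or sucrose three hours before training. Both should score near M.

Here f describes lost expression and does not establish erasure. Its dependence on the vial is unexplained and rests on one laboratory's work, covering about a day. You can check it by running your spare tubes beside the vials.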